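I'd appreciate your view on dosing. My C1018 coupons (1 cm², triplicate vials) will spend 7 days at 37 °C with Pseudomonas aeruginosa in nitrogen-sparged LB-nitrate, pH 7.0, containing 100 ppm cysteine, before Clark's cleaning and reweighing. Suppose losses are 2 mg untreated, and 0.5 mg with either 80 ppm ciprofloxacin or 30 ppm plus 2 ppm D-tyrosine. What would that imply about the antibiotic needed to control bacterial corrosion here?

The balance responds to all the metal removed, whether by bacteria, medium or cleaning acid, so I first ask what a sterile coupon would lose. Cysteine can interact with iron, and Clark's solution takes a little sound metal. But without oxygen, at pH 7, chemical attack should be slow, and my rough estimate for the combined background is a few tenths of a milligram. To explain the untreated result it would have to approach 2 mg, yet the treated coupons lose only 0.5 mg in the same medium after the same cleaning. Any corrosion caused by the additives would only make their protection look smaller.

Could ciprofloxacin instead be shielding the steel chemically? It can adsorb to metal, but it would have to suppress three quarters of the loss at about 0.1 to 0.2 mM in a broth already rich in adsorbing peptides. I find suppression of a nitrate-respiring biofilm much more likely.

Then I ask what I would see if D-tyrosine did nothing. If 0.5 mg is near the background, 30 ppm ciprofloxacin alone might reach it too. That affects how the benefit is credited, but the two tested treatments still perform alike.

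I would conclude that 30 ppm ciprofloxacin with 2 ppm D-tyrosine controls seven-day weight loss as well as 80 ppm alone. Both cut it by 75%, from roughly 0.13 to 0.03 mm per year, and the combination uses 62.5% less antibiotic. I would not call 30 ppm the minimum dose, and I would run 30 ppm alone before attributing the saving to D-tyrosine.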